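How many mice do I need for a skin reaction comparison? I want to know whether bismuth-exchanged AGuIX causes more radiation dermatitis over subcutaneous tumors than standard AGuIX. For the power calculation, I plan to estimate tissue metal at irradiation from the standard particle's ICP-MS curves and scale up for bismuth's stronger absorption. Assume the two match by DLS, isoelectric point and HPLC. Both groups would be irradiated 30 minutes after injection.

You need curves for the bismuth particle before you can size this study. In mice with subcutaneous tumors, acid-treated, bismuth-exchanged AGuIX can match on those three measures yet stay longer in blood and persist in tumor for about a day, while standard AGuIX washes out in hours. Scaling for absorption does not correct for a different amount of metal in the field, so neither your effect size nor your interval carries over.

Inject the two intravenously at an equal mass dose. Harvest blood, tumor, major organs and, for your endpoint, overlying skin at 1, 4 and 24 hours and 7 days. Use three mice per formulation at each harvest, plus uninjected controls. Weigh everything, microwave-digest in 69% nitric acid and run ICP-MS for both metals.

Keep about 30 minutes for standard AGuIX. Expect longer retention from the bismuth version, and pick the time when its blood level has fallen while tumor remains high, with 24 hours as the first candidate. Then build your power calculation on each formulation's measured skin level at its own irradiation time and your usual variability in skin scores.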